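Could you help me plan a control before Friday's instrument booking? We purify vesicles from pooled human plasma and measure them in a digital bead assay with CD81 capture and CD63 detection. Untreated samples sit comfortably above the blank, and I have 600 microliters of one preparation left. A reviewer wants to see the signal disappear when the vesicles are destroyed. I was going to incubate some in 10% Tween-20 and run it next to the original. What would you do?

Make your control by sonicating a detergent-free aliquot for about 20 minutes, keeping it cool throughout. Extended sonication can bring this signal close to background. Tween-20 may push it up instead, approaching threefold at 15%, probably because each vesicle yields several fragments that still display CD81 and CD63. Brief sonication is unreliable for the same reason.

If your sonicator handles small volumes, make five 100-microliter aliquots and treat them for 0, 5, 10, 20 and 30 minutes. Load equal vesicle inputs with a blank on Friday. Convert average enzymes per bead to the fraction left, (treated − blank)/(untreated − blank), and use the earliest time on the plateau near background.

With what remains of those aliquots, measure CD81 and CD63 individually. Both should still be detectable, or your reviewer could fairly argue that you simply damaged the epitopes.

Support for the 20-minute figure is limited, and instruments vary, so include your time course in the reply. Describe fragmentation as the likely explanation, since this assay cannot show it directly.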